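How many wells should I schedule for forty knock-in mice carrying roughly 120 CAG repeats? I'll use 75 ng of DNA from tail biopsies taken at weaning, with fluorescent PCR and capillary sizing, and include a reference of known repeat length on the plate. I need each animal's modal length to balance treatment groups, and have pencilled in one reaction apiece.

People often worry that CAG fragments migrate oddly against the size ladder, but your known reference calibrates that. One reaction per animal does raise another question, since a single run can't reveal how much its details would change in the next. That matters in broadly expanded brain profiles, where each local peak represents a small share of the templates. Those peaks move between PCRs, possibly because few molecules amplify, and tabulating them takes replicates.

Your DNA, however, comes from tails at weaning, which have undergone very little somatic expansion. Nearly all the mutant templates lie close to the inherited length, giving one narrow cluster whose teeth are mostly PCR stutter. There are no minor populations to resolve.

Schedule forty wells, plus your reference and usual blank. Read the mode of each cluster from its single reaction, and assign your groups.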